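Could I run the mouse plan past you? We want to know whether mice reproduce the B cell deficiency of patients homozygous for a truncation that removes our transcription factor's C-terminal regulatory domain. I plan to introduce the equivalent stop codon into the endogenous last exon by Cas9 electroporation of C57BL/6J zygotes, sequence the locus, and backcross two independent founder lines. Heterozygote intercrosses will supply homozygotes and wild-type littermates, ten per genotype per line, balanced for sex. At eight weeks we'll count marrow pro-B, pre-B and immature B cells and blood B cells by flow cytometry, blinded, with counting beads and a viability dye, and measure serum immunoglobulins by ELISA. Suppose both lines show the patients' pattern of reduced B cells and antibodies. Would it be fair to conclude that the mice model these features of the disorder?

The first thing I would check is whether this edit makes the same kind of allele that the patients carry. A premature stop often destroys its transcript through nonsense-mediated decay, turning an intended truncation into a null. That usually depends on an exon junction lying well downstream of the stop, however, and this one sits in the last exon. The message should escape decay and encode the shortened protein under its normal regulation. The protein might be unstable, but that would matter mainly for a claim about mechanism, which is not being made here.

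Cas9 could also leave off-target mutations, mosaic founders or unwanted changes at the locus. Sequencing, germline transmission and backcrossing address most of that, and two independent lines are unlikely to share an accidental lesion producing the same phenotype. Wild-type littermates account for background, housing and maternal environment. By eight weeks, maternal antibody should have largely decayed, so it is unlikely to obscure the serum comparison.

I would think hardest about the species difference. Mouse and human B cell development do not have identical requirements, with dependence on IL-7 being one example, so a faithful allele can give a milder or different phenotype. That would complicate a negative result, but here we are supposing that the patients' pattern actually appears. Counting beads guard against mistaking shifted proportions for cell loss, and serum immunoglobulins provide a separate readout that does not depend on surface markers the transcription factor might regulate. The defect could arise partly outside B cells, but the patients also carry the mutation in every tissue.

I would go ahead as planned. If both lines show the stated pattern, I am fairly confident it is fair to conclude that the mice model the reduced B cells and antibodies of the disorder at this age. The risk of being misled seems low, because the conclusion concerns the features you will have measured.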